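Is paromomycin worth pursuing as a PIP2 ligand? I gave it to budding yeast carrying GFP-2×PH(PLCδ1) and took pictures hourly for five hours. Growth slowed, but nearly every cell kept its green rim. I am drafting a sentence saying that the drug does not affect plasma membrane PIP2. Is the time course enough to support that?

Watching for displacement in normal cells is standard, but it can miss real binders, probably because the probe outcompetes them. First reduce PIP2 partway by inducing myristoylated PI3K p110α with 2% galactose for five hours, with and without paromomycin. Confirm that the enzyme alone gives intermediate labeling. Sequestration predicts that the drug lowers the percentage of rimmed cells more here than in kinase-dead controls. It should also preferentially inhibit growth with otherwise harmless soluble p110α. Avoid kanMX strains, and include neomycin, the only compound this approach rests on.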